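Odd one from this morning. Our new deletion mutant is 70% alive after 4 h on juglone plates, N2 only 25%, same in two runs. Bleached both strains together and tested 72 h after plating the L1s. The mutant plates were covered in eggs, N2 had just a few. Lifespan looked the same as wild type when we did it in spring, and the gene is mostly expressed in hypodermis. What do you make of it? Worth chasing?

My best bet is an age mismatch. The eggs suggest that the mutant reached adulthood earlier, and juglone resistance can climb from a low on day 1 of adulthood to a peak near day 3, so slightly older worms could look resistant. Bleaching together only matches the starting point. At 20°C, N2 should be laying well by 72 h, so your control may be the slow one. Check its food and thaw a fresh stock if it keeps lagging.

It's worth one properly staged experiment. Pick mid-L4s of both strains by vulval shape, note when laying starts, and test 24, 48 and 72 h after picking. The early rise doesn't hold in every lab, so stagger the picks and test all ages together to check it in your N2. Use three plates of 30 per group, pour fresh juglone plates on the day, and score blind every 2 h for 8 h.

If the gap vanishes, it was timing. If it holds at matched ages, I'd consider these in order:

- The cuticle may admit less juglone, given the hypodermal expression. Compare Hoechst uptake and bleach sensitivity for signs of an altered barrier.
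- Detoxification may already be switched on, since some cuticle defects activate SKN-1. Measure gst-4 in untreated worms and see whether skn-1 RNAi removes the advantage.
- A background mutation may be responsible, so outcross and confirm with rescue or a second allele before investing much.

Don't let the normal lifespan put you off, as stress resistance and longevity often come apart.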